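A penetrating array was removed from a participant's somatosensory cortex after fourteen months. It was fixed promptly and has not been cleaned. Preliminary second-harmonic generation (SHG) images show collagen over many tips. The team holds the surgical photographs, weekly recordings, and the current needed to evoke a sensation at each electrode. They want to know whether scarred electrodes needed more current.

**1. How does collagen come to lie on an explanted tip?**

It can grow there as scar, or it can be normal pia that came away during removal and covered tips that had been in cortex. Tips that never pierced the pia can carry it too. SHG detects fibrillar collagen in both tissues, so counting it all could pair thresholds with "scar" that was absent during stimulation. Masking vessels does not help, because the membrane between them also contains collagen.

**2. How should the team identify the tissue?**

They should use its vessels as landmarks. Before cleaning, collect tiled SHG stacks of the whole array and locate tissue at the base, shanks, and tips in side views. Trace vessel walls in the view facing the tips. Use the placement photograph to position the electrode grid on the pre-insertion photograph, then mirror the traces and overlay them. Matching paths indicate original pia. The test has little validation, so check that shifted and rotated overlays fit worse.

Next, examine recordings from the matched electrodes. Large spikes support penetration, with pia displaced at removal. Include late sessions, since meningeal growth can lift an array. Poor recordings leave the question open.

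**3. What belongs in the threshold analysis?**

A match does not exclude coexisting scar, so add a nuclear stain and look for new growth. Highly cellular collagen extending from the base along the shanks without clear vessels suggests fibrosis, though it is not diagnostic. Report adherent tissue per electrode as pial, probably fibrotic, or unresolved. Keep pia out of the fibrosis score, and relate that score to threshold with and without unresolved electrodes. If vessels or usable photographs are lacking, report collagen-rich adherent tissue whose origin and position in vivo are undetermined.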